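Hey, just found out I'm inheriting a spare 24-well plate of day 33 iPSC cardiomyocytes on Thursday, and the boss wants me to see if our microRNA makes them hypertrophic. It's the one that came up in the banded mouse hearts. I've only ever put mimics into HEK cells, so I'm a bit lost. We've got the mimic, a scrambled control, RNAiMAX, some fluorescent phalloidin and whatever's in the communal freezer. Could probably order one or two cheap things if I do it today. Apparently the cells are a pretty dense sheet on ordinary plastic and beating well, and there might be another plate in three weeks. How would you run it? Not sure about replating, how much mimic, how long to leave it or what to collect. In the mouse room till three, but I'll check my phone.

I'd transfect most wells in place for RNA, your main readout, and replate some for imaging, since you can't measure cell size in a dense sheet. Today, check that the mimic matches the human miRNA, and find or order endothelin-1 and human NPPB, NPPA and RPLP0 primers.

- On Thursday or Friday, dissociate four wells with TrypLE. Seed about 10,000 cells per well in a Matrigel-coated 96-well plate, with 10 µM Y-27632 overnight. Allow five days' recovery.
- In both plates, run mimic and scrambled at 10 and 30 nM, lipid alone, and 10 nM endothelin-1 (last 24 hours) as your positive control, all in triplicate.
- Use about 0.3 µl RNAiMAX per 96-well and 1.5 µl per 24-well, complexed in Opti-MEM. Keep the cells serum-free and change medium the next morning.
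- Collect RNA at 48 hours, and include a known target in the qPCR to check delivery.
- Fix at 72 hours and stain with phalloidin, DAPI and borrowed alpha-actinin or troponin T antibody, since phalloidin also stains fibroblasts. Measure area and staining intensity at fixed exposure in at least 100 myocytes per well, blinded, and compare well averages.

Higher NPPB or NPPA than scrambled would be encouraging, though you'd need bigger cells to claim growth. Don't write off the miRNA on images alone, because these flat, immature cells may just stain brighter without enlarging even with endothelin-1, and milder responses may show only in RNA. A negative only counts if both genes stay flat, endothelin-1 raised them and delivery worked. If replating fails, you still have the RNA. Use the next plate to repeat the best dose.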